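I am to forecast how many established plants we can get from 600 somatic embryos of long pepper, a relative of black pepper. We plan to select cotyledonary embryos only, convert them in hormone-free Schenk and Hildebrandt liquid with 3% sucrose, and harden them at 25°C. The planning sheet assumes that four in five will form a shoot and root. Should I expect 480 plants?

Mixed embryo maturity would be the usual worry, but we are selecting a single stage.

What bothers me is that the sheet equates having the parts with having parts that work. Whenever a harder task lies ahead, a tally of appearances includes failures that haven't happened yet. Nerve terminals offer an example: two proteins of the release machinery can still show a strong association signal when a third has been cut and nothing is released.

My reassuring signal would be the root, which has never had to draw water from soil. So 480 is a ceiling under that assumption, and I could be promising plants we won't have.

In black pepper, the conversion sugar largely decides this. With 3% sucrose, taproots are weak and about half the plantlets die despite a charcoal rooting passage. With 3% glucose, they are thick and nearly all survive direct potting. The mechanism is unsettled and species differ, so for long pepper I have only a suspicion. I'll set up at least three flasks of each sugar at 30 g/L, score taproot thickness, branching and glassiness, and harden both sets. My forecast will be 600 times conversion times survival on the better medium.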